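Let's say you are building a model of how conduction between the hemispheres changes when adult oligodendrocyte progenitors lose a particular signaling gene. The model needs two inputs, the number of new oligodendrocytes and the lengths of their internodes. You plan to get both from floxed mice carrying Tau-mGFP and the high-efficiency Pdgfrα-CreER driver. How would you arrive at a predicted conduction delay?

You first need measurable cells. That driver is reportedly progenitor-specific with Rosa26-YFP, but with Tau-mGFP, green floods the corpus callosum and you cannot identify individual cells. We don't know why, or whether every colony behaves alike, so pilot any new pairing against vehicle controls. Get your internodes from the separate, less efficient Pdgfrα-CreERT2 line. Remember, though, that it deletes your gene in only some progenitors, so your model could understate the effect. Before entering cell numbers, confirm them by counting EdU-positive, CC1-positive cells using the efficient driver without Tau-mGFP.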